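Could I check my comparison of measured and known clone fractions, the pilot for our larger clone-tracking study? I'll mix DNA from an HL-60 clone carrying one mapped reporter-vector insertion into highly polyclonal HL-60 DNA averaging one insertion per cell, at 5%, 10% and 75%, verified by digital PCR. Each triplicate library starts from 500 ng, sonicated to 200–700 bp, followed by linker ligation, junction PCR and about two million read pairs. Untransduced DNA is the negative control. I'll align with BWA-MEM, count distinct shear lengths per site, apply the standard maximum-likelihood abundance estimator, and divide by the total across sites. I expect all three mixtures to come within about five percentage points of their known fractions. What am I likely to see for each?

Your estimate depends on how many separate molecules remain distinguishable at the end, so start with the input. At roughly 6.6 pg per cell, 500 ng represents about 75,000 genomes. HL-60's karyotype shifts that somewhat, but your mixtures contain around 3,800, 7,500 and 56,000 copies of the clone's junction. The background averages one insertion per cell, so the denominator is appropriate, and digital PCR covers mixing error.

After sonication, all those clonal junctions must share only about 500 possible lengths. Molecules with the same length become indistinguishable from PCR duplicates. Background insertions are spread over many sites and rarely collide, so they are counted almost fully once recovered. Two million read pairs is ample depth, but more reads cannot create more lengths.

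The estimator corrects for collisions, provided enough lengths remain unoccupied to be informative. That depends on your unmeasured recovery. At 10% recovery, the three mixtures would average about 0.8, 1.5 and 11 molecules per length. The first two are correctable, while the third fills virtually every length. With 500 equally likely lengths, information runs out at around 3,000 molecules. Rare lengths in the tails extend this somewhat, but the estimate then depends heavily on the least well characterized part of the distribution.

Using that rough ceiling, the 75% mixture would give 3,000 clonal molecules against 1,900 background molecules, or about 60%. At 30% recovery it would read nearer 35%. These figures are illustrative, and a saturated fit could also be unstable. Recovery of only a few percent would avoid the problem, but nothing in your design establishes that. The lower mixtures have much more room: at 30% recovery they remain roughly correctable, although 10% is approaching the limit. Triplicates would share the bias, and untransduced DNA would not expose it.

I therefore expect the 5% and 10% mixtures to fall within your tolerance, perhaps slightly low, and the 75% mixture to be underestimated, plausibly by tens of points. Before running the pilot, add a random molecular identifier of about twelve bases to the linker, and count error-corrected identifier and shear-position combinations so that a dominant clone remains measurable.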